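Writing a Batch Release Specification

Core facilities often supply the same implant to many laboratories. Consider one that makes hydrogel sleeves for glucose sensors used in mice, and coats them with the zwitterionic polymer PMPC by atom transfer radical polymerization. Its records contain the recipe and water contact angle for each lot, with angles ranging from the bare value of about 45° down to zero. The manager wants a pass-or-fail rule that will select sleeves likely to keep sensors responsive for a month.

A lasting response depends partly on avoiding a fibrous capsule, which delays the arrival of glucose. Setting a maximum contact angle could pass the worst sleeves and reject the best. Brushes grown to micrometre thickness can wet perfectly, yet roughen the gel and induce several times as much scar as a bare sleeve. Very short brushes can escape encapsulation with almost no shift in angle.

The specification should therefore contain three requirements.

1. Chains must be limited to about ten units by sacrificial initiator, for example 50 mM with 500 mM monomer. Estimate their length by multiplying the monomer-to-initiator ratio by the conversion measured by NMR.
2. Surface phosphorus must confirm that grafting occurred.
3. RMS roughness must not exceed that of bare sleeves under identical optical profilometry settings. A severalfold increase calls for remaking the lot with more free initiator.

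Complete wetting should trigger an inspection for overgrowth. These criteria have a narrow basis in mice, and the role of roughness is inferred. Validate them at the intended site by comparing capsules around coated and bare sleeves.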